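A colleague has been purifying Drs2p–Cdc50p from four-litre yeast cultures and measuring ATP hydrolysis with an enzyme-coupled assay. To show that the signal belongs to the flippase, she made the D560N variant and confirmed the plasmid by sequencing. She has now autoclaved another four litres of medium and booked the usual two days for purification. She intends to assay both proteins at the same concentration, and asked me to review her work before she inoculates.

I would hold off inoculating and make E342Q as well. D560N removes the phosphorylated aspartate, but it also sharply lowers expression of both Drs2p and Cdc50p, so four litres will probably give far too little. Contaminants that travel with the complex would dwindle too, making a silent assay ambiguous. E342Q blocks dephosphorylation, keeps Cdc50p and purifies at wild-type levels, so it is the better control.

The shortfall has no established fold value, so she should grow small cultures beside wild type and blot equal membrane protein for both subunits. Next, she should compare pilot eluates from equal culture volumes against wild-type dilutions. If r is mutant yield per litre divided by wild-type yield, she needs 4/r litres. Concentrating a poor preparation to match wild type could multiply its background by about 1/r.

She should then assay with and without phosphatidylinositol-4-phosphate, keeping phosphatidylserine present. The control should show normal subunit amounts, similar background per eluate volume and no stimulation, and should fail to rescue a DRS2 deletion. D560N remains useful when she needs no phosphoenzyme.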